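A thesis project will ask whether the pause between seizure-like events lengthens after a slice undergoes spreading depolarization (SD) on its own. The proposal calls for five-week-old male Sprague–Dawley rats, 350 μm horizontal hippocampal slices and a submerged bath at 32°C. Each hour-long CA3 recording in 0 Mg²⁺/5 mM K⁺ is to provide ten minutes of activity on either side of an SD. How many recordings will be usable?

A usable trace arises in two stages. The slice must first generate SD, with probability p. That SD must then follow measurable seizure-like activity and leave ten minutes to spare, with probability q. Since there is usually only one SD, N slices yield about N × p × q usable recordings.

The first factor can sink the project. In the proposed rats, p is close to zero even with flow above and below the slice, although about three quarters of slices show seizure-like events. Raising N therefore achieves little. In C57BL/6 mice of three to five weeks, p is roughly 0.2 with flow above only and roughly 0.8 with dual flow. Mouse slices may preserve more circuitry at this thickness, though that explanation is only a guess.

The second factor must come from your own first recordings. SD arrives after about half an hour on average, but unpredictably, so some events will leave too little baseline or follow-up.

Rewrite the proposal for mice in a dual-flow chamber, and for n usable recordings plan on n/(0.8q) slices.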